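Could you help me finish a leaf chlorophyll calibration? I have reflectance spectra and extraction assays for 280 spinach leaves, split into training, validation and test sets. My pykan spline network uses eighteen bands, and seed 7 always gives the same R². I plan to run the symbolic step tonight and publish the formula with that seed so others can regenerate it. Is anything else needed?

Yes. Identical reruns can convert into good or useless formulas despite an unchanged network score. Try about ten seeds, repeating at least three, including the worst and your publication seed, about six times each within and across sessions. Save every formula. On validation leaves, score fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², between equation predictions e and network predictions n. Provisionally reject values under about 0.5, check accuracy too, and choose before testing. Publish the coefficients, failure counts, and separate within-seed and between-seed spreads. Alternatively, training with polynomial edges avoids conversion entirely.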